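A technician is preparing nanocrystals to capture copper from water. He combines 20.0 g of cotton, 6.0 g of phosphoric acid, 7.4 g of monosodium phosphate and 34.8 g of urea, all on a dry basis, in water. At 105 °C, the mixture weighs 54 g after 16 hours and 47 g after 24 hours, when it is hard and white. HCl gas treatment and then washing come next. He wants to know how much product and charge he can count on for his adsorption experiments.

**Question 1. Can he budget on a normal yield if he proceeds now?**

He cannot. The mass is still dropping and lies far above the urea-free value of 68.2 − 34.8 = 33.4 g. Despite its appearance, the solid is incompletely cured, and HCl gas would blacken it almost immediately at room temperature. Washing cannot undo this.

**Question 2. What must he do to obtain a usable adsorbent?**

He should continue ventilated heating, for roughly two to three days in total, and plot the weights. He must wait through both the linear loss of urea and the slower loss of its labile products, stopping at a plateau a little above 33.4 g. The tolerable residue is unknown, so he should test a blended, air-conditioned portion in HCl and extend the cure if it blackens.

**Question 3. What can he then plan on?**

Well-cured cotton should yield about 70%, or 14 g. At around 1,900 mmol/kg, that supplies roughly 27 mmol of charge. Before setting copper doses, he should titrate his own product and check it against phosphorus analysis, because high charge blurs the endpoints.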